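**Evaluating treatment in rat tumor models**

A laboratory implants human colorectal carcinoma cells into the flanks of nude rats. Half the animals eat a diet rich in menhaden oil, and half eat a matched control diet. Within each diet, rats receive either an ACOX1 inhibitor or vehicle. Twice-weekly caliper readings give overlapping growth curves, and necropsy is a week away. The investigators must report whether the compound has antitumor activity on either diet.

A quick verdict of "inactive" could mistake unchanged bulk for unchanged cancer. With fish-oil feeding, ACOX1 inhibition can remove cancer cells while fluid, necrosis and perhaps stroma appear to maintain the tumor's dimensions. Excised weight probably misleads in the same way. The evidence is slender and comes from mice, so composition must be examined directly in the rat.

Before necropsy, designate viable cancer burden as the primary endpoint, documenting the change. Retain calipers for growth curves and humane limits.

1. Harvest every arm after the same treatment duration.
2. Photograph and weigh each tumor, bisect it, drain it in a standard way and weigh it again. Record the loss as fluid.
3. Gently fix and paraffin-embed complete cross-sections, and cut at least three evenly spaced levels.
4. Stain for pan-keratin, vimentin and nuclei. Map necrosis on adjacent H&E sections.
5. Scan each section in full and analyze it blind with fixed thresholds. This step matters most, because choosing well-preserved fields omits the regions where cancer cells have disappeared.
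6. Accept only keratin-positive cells with intact nuclei outside necrosis, since dead debris can still stain. Omit skin, and record vimentin-positive, keratin-negative stroma separately.

Then calculate one value per rat:

*Viable fraction = viable cancer-cell area ÷ total tissue area*

*Viable burden = viable fraction × drained weight*

Total tissue includes necrosis and stroma but excludes tears and drained cavities. Report both fraction and weight. Compare inhibitor with vehicle within each diet, and test the diet-by-drug interaction on log burden.

Validate automated scores against manual outlines in every arm, and tabulate tissue loss, since the most fragile specimens may be the best responders. Where burden and size disagree, see whether fluid, necrosis or stroma accounts for the gap. If composition proves similar throughout, size and weight are adequate.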